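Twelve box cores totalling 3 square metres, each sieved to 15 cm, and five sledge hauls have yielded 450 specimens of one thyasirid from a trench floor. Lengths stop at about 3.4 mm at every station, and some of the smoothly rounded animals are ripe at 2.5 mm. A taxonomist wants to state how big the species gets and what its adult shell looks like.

Growth and reshaping can continue after ripening, so suppose larger animals exist at density d. With random scatter, cores of area A miss them all with probability exp(−dA). Setting this to 0.05 gives d ≈ 3/A, so one per square metre remains possible here. Clustering makes missing them likelier. For animals below both gears' reach, that probability is one, however many stations agree. Their existence is therefore undecided. Examine deep-cutting, sediment-rich trawls, matching shells by prodissoconch or DNA, or write "to 3.4 mm in this material; ultimate size and form not established".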